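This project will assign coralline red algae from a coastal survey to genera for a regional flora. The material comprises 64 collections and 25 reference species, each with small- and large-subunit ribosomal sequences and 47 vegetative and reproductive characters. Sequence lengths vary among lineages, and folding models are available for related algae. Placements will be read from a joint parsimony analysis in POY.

Positions shown to be homologous by secondary structure will be held fixed as prealigned data, under equal costs with gaps as a fifth state. Direct optimization will be confined to ambiguous regions, entered individually. Non-homologous helices will occupy different fragments, and each helix's presence will be scored once. These restrictions are needed because freely optimized sequences can realign around the morphological grouping, masking contrary molecular signal even without unequal weighting. Because structural mistakes also become fixed, stems will be checked for compensatory changes. Placements will then be compared with molecular-only trees.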